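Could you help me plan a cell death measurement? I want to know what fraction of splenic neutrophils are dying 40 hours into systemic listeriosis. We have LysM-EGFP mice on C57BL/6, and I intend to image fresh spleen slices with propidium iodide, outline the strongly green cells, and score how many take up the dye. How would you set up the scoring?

Change how you identify the cells first. Strong green fluorescence picks out neutrophils in an uninfected spleen, but 40 hours into this infection monocytes look just as green. Your outlines would capture both, so monocyte deaths could be recorded as neutrophil deaths. With your present channels, the accurate description is dye uptake among myelomonocytic cells.

Because you want a neutrophil figure, add anti-Ly6G clone 1A8 in a far-red colour. Outline cells by that stain regardless of their EGFP intensity, and divide the number of dye-positive, Ly6G-positive cells by all Ly6G-positive cells.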